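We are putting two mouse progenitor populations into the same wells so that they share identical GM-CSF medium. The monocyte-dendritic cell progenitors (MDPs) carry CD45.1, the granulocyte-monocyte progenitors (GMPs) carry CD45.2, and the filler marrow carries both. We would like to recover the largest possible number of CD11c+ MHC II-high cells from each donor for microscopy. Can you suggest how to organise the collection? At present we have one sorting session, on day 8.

Seed duplicate plates and book two sorts, around day 7 for MDP progeny and within days 16–21 for GMP progeny. Sharing a well does not synchronise them. GMP-derived dendritic cells still peak after the second week, mostly as CD32b-positive cells, so day 8 would miss most of them. Renew half the GM-CSF medium every three to four days, and separate the donors by CD45 allele. These dates come from one laboratory, so confirm them by counting each donor's dendritic cells on days 7, 14, 17 and 21.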